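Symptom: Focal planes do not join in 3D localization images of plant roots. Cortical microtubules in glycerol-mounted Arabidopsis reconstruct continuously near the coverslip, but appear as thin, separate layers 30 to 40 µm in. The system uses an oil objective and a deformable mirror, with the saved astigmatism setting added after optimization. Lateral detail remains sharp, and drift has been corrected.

Likely cause: Uncorrected higher-order spherical aberration reduces spot ellipticity at depth, compressing each plane in z. Recalibration alone cannot restore axial sensitivity.

Remedy: Reacquire with astigmatism that increases with depth. Simulate the point spread function for your optics and mounting medium at each depth. Refocus and subtract only the modes the mirror corrects. Fit spots at several trial amplitudes, and select the amplitude that reproduces the coverslip curve of width difference against z. Add it after optimizing the mirror, and confirm that shared microtubules coincide between planes.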